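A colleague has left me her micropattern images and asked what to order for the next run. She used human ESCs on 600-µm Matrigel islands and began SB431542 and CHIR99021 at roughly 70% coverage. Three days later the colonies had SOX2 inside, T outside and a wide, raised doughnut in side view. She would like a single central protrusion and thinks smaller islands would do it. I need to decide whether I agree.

Coverage at induction affects shape even when markers look right: full islands mostly make domes that keep their SOX2 center and T edge. Had she started at confluence, I would suggest inducing earlier. But she started near 70%, comfortably between half covered and full, so her timing was fine. Her reading stands, because wide doughnuts are expected on 500–700 µm islands and central protrusions on 200–350 µm islands. I will order the 350-µm pattern, keep her starting coverage and medium, and check side views on day three.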